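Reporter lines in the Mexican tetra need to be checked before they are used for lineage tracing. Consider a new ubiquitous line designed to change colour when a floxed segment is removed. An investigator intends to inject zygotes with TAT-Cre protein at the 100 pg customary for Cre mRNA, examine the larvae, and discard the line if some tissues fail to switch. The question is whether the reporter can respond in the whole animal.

Incomplete switching can reflect a shortage of Cre in a perfectly good reporter line. Zebrafish show no detectable recombination with 100 pg of TAT-Cre and are mostly mosaic with 0.5 ng. About 1 ng leaves two thirds of carriers healthy and wholly converted, whereas 10 ng leaves only half the embryos healthy. Messenger RNA presumably achieves more per picogram through repeated translation.

Tetras need their own calibration, with 1–2 ng as a first guess. Inject the cell with 0.5, 1, 2 or 5 ng, include mock injections, and judge the line at the dose producing the most healthy larvae without the original colour.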